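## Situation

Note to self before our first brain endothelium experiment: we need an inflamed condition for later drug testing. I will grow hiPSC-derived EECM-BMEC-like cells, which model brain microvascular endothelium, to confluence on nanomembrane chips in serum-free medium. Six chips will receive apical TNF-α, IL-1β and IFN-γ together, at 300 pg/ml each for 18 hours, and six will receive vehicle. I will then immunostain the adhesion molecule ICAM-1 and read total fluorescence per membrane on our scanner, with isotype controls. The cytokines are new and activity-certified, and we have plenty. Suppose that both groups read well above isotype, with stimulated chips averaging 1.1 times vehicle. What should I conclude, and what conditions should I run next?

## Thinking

My first impulse at 1.1 times vehicle would be to add more cytokine, since I have plenty. Before doing that, I need to work out what could flatten this particular readout.

Inactive protein is unlikely with new, certified stocks. Chip fluorescence or nonspecific binding should appear in the isotype controls, and both groups are well above those. Adsorption in a small, serum-free chamber could lower the dose, and resting ICAM-1 could compress the ratio. Still, my background understanding is that these cells express ICAM-1 at rest and raise it readily, and eighteen hours is ample time. Three cooperating cytokines ought to do something.

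What else do they do? TNF-α with IFN-γ can loosen junctions and kill endothelium, and IL-1β adds to the stress. My cells have no serum to supply survival signals, so 300 pg/ml each need not be mild. Injured cells on a thin membrane must then withstand repeated staining washes, which remove whatever is loosely attached. The scanner adds up what remains, so it reports cell number multiplied by ICAM-1 per cell. A threefold induction with just over a third of the cells left would give my 1.1. Isotype controls would not expose that, and confluence before treatment does not exclude it.

Cell loss is only a risk at this point, but it is the explanation I consider most plausible, and raising the dose would worsen it. It would also corrupt later drug testing, because a drug that protected cells would raise total ICAM-1 and look inflammatory.

I therefore cannot conclude that the cells responded weakly. I will run vehicle and a downward series of 10, 30, 100 and 300 pg/ml of each cytokine for the same eighteen hours. I will add a nuclear stain and image the membranes, starting with the existing chips, to read coverage and ICAM-1 per cell. Only an intact, uninduced layer at 300 would send me higher. My inflamed condition will be the lowest dose that clearly raises ICAM-1 while leaving the monolayer whole.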